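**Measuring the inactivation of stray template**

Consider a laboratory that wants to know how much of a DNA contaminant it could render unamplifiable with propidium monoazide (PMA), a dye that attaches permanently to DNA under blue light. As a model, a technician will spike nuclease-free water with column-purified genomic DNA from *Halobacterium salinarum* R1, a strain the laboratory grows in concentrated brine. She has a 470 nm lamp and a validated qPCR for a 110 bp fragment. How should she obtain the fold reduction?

The design of a PMA assay depends on what is in the tube during treatment. When the tube contains heat-killed R1 cells in brine, the standard procedure gives weak suppression, and part of the dead population is counted as living. High salt reduces the dye's effect even on naked DNA. For those cells, strong suppression takes a move to 2 M NaCl combined with EDTA pretreatment and a long target, such as 579 bp.

Here the material is purified DNA in water. Purification has left both the cells and their brine behind, and DNA in this state is strongly suppressed even when the target is only about 100 bp long. The ordinary procedure is appropriate.

1. Prepare the spiked water at a concentration toward the upper end of the assay's working range, leaving room to measure a large fall.
2. Divide it into replicate pairs of clear tubes. Add the usual PMA dose to one member of each pair and an equal volume of the dye's solvent to the other.
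3. Hold all tubes in darkness for the usual binding period, then illuminate them together.
4. Amplify equal volumes with the 110 bp assay and record each threshold cycle, Ct.
5. Calculate ΔCt = Ct(with PMA) − Ct(without PMA) for each pair, and average the differences.
6. Convert the mean to a fold reduction with (1 + E)^ΔCt, where E is the assay's efficiency expressed as a fraction.

At perfect efficiency, the expression becomes 2^ΔCt, so a delay of ten cycles would represent roughly a thousandfold loss of amplifiable template. If a treated tube falls below the quantification limit, that limit is used to state a minimum reduction.

The technician should keep her existing primers, treat the spiked water directly, and report the fold reduction as calculated.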